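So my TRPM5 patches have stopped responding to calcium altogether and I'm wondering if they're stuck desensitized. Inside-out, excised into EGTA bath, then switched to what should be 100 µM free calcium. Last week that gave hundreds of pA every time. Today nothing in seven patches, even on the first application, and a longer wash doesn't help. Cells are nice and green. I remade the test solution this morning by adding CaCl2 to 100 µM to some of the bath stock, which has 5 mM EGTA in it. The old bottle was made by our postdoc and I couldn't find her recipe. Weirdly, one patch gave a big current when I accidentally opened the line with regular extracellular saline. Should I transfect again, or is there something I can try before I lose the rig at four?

Don't transfect again yet, because your new solution has almost no free calcium. With 5 mM EGTA, 100 µM total calcium leaves only a few nanomolar free. The accidental saline application supplied millimolar calcium, so that big current suggests your channels are fine.

For about 100 µM free, bring total CaCl2 to roughly 5.1 mM in the bath stock. That means 510 µL of 1 M CaCl2 per 100 mL of fresh stock, or 500 µL per 100 mL of this morning's solution. Readjust the pH afterward with your usual base, because calcium binding releases protons from EGTA.

That recipe is sensitive to small errors in EGTA purity and pipetting. If you have the ingredients handy, it is more reliable to make the same bath without EGTA and add 100 µM CaCl2, which I'd use as the standard recipe from now on.

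Flush the line thoroughly, excise a fresh patch into EGTA, and apply the new solution promptly, since TRPM5 does desensitize. If nothing happens, give that patch a brief pulse of the saline. A response points to the test solution or its line, while no response suggests a vesicle or a poor patch, so try another.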